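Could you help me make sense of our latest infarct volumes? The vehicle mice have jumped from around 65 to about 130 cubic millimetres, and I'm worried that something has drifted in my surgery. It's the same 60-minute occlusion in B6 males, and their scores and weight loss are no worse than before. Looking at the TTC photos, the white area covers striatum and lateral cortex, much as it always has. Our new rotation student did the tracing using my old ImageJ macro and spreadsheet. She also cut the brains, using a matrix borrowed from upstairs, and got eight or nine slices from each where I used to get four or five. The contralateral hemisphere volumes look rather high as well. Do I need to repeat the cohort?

You almost certainly don't need to repeat it. It looks as though the borrowed matrix cuts 1 mm slices while your spreadsheet still multiplies by 2 mm. Twice as many slices at the old thickness would double every volume, which turns 65 into 130 and also explains the high contralateral values. The unchanged scores, weight loss and lesion pattern all argue against surgical drift.

Measure the slot spacing on the matrix and ask the student whether she used every slot. Then find the thickness value, looking in both the spreadsheet and the macro, and recalculate one brain by hand as the sum of the infarct areas multiplied by the true thickness. Check that the formulas include all eight or nine slices, since they were written for fewer. The infarcts should return to about 65 cubic millimetres, and the contralateral hemispheres should match your earlier cohorts.

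Another quick test is to express each infarct as a percentage of the contralateral hemisphere. Thickness cancels out, so those percentages should already agree with your old ones.

If the thickness turns out to be entered correctly, check the image scale next. A calibration stored in the macro will be wrong if the camera height or zoom has changed, so reset it from a ruler in the new photos. Also make sure that, if both faces of each slice were traced, their areas were averaged and not added. Only if the hemisphere volumes come right and the infarcts stay large would I retrace a few old and new brains blind, and then look at the surgery.

Apply the correction to every group in the cohort, keep the original file, and note the change in slice thickness in your methods. For next time, make thickness a required entry for each brain, so that the next person to inherit the spreadsheet can't be caught out by it.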